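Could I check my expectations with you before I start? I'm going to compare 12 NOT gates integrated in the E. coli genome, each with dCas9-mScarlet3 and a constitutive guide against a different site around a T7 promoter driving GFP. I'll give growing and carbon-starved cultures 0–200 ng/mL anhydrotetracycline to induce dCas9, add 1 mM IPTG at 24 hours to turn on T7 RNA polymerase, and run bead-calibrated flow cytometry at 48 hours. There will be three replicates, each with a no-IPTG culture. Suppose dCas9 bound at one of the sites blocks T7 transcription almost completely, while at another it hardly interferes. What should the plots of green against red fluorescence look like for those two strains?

Let's follow one cell. Anhydrotetracycline arrives, and it starts making red dCas9, which loads the waiting guide and finds its site. It has a day to do this before IPTG brings on T7 polymerase, then another day to accumulate and mature GFP. The repressor is therefore in place before most green is made.

Could making dCas9 drain enough resources to lower GFP by itself? To imitate nearly complete repression, it would have to take away most of the cell's capacity to make GFP. With an integrated construct, we would expect a much smaller cost, perhaps a gentle slope at high induction. Both strains also pay that cost, so comparing them at equal red fluorescence separates burden from targeting.

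What state is our cell in by then? Unless we dilute it, a growing cell will have reached stationary phase before IPTG arrives, so we need to maintain growth for that label to hold. A carbon-starved cell makes protein slowly, giving us less red and less green, but it also barely dilutes its dCas9. It retains any early leaky GFP too, which can raise the floor. These effects can compress the curves, but should not swap their order. Our zero-anhydrotetracycline cultures, with and without IPTG, show how much range we have.

For the blocking site, we should see high green at low red, falling steeply as red rises and levelling off near the no-IPTG background. With so few target copies, the drop may come at barely detectable red, and leaky dCas9 may already lower the starting point. For the ineffective site, we should see a roughly horizontal band of high green, perhaps sagging slightly at the highest red. We expect the same contrast in starved cells over a smaller range, provided IPTG raises their green clearly above background.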